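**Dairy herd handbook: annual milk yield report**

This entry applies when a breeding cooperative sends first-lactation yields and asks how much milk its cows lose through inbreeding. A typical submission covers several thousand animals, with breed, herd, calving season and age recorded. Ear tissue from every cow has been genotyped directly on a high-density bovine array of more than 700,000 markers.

1. **Prepare autosomal calls by breed.** Discard markers under 5% minor allele frequency and markers or cows above 3% missingness. Skip imputation and linkage pruning, since both alter run detection.
2. **Measure inbreeding as F_ROH.** Add up homozygous runs exceeding 1.5 Mb and divide by the bovine autosomal length. This choice matters most, because long runs make even untyped rare recessives homozygous. Frequency-based F_UNI includes accidental homozygosity at common SNPs, which understates losses caused by rare alleles.
3. **Revalidate the run settings.** They were established for human arrays, and cattle have different haplotype structure. Try longer cutoffs and compare against deep pedigrees.
4. **Regress yield on F_ROH.** Include herd, season, age, ten principal components and relatedness to limit confounding. Report one hundredth of the slope as the change per percentage point.
5. **Compute var(F_ROH)/var(F_UNI).** This predicts the share of the slope F_UNI would retain, usually lowest in outbred stock.
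6. **Enter both coefficients in one regression.** The literature is divided, and F_UNI may serve better if drift has made harmful alleles common in the breed.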